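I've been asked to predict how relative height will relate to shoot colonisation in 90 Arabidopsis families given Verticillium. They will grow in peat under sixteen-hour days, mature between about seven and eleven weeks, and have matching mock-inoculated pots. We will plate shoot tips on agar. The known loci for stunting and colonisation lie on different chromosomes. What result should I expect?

My first thought is zero. But the families also differ in a background characteristic, how fast they grow up, and it could touch both measurements. Whenever something incidental contributes to a score, the groups that have most of it look special for the wrong reason. Disease genes seem unusually wired in interaction networks partly because they belong to biological functions that are unusually wired anyway.

So what accompanies speed here? I can't deduce that, but in this system slow families tend to lose more height and admit less fungus to their shoots. My tallest survivors would then be fast families with rather more fungus, and I could mistake them for resistant ones.

Separate loci don't entitle me to predict independence until I've worked out the path through development. Two correlations of roughly −0.55 multiply to about +0.3, so I'll expect a loose positive trend, probably owing much to timing. That expectation rests on a single cross, so I'll estimate both coefficients myself. I'll count days to maturity in the mock pots, because infection hurries slow families along, and plate at first fruit maturity. Then I'll calculate the partial correlation, bootstrapping families, to see what timing leaves unexplained.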